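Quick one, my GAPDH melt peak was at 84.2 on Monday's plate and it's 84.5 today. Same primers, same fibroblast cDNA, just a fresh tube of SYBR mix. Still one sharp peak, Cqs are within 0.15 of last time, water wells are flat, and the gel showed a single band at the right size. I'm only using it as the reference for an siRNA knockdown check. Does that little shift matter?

No, a 0.3 °C shift doesn't matter, and you can use the data as they are. It is within ordinary run-to-run variation, and the fresh tube of mix is a likely explanation, since small differences in salt, magnesium or dye concentration move the melting temperature slightly. If your melt is read in steps of 0.3 or 0.5 °C, the difference is no more than one step anyway.

A single sharp peak, one band of the right size, flat water wells and Cqs within 0.15 all say you are amplifying the same product just as well as on Monday. The melt temperature is only an identity check and doesn't enter the knockdown calculation. I would only look again if you saw a second peak, a new shoulder, or a shift of a degree or more between wells on the same plate.

Go ahead with your usual ΔΔCq analysis. Keep the siRNA samples and their non-targeting controls on the same plate with the same batch of mix, so that any differences between runs cancel out. When you have those results, check that GAPDH stays within about half a cycle between the two groups at equal RNA input, as that is what shows it is a suitable reference for your knockdown.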